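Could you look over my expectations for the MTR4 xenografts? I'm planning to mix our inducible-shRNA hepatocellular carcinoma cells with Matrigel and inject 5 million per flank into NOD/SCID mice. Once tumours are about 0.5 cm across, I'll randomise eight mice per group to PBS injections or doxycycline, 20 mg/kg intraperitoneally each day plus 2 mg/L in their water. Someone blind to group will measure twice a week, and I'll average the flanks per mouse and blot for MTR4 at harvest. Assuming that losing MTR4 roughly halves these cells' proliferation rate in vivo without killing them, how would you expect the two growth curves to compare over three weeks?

I'd expect the curves to run together for the first few days and then separate steadily, with the doxycycline tumours still growing but more slowly. By three weeks they should be very roughly a third to a half of the control volume.

A tumour 0.5 cm across is about 65 mm³. If your controls double every five to seven days, which is only a rough guess for this line, they will go through three or four doublings and reach about 500–1,200 mm³. Allow around three days for the hairpin to be induced and existing MTR4 to decay, then double the doubling time, and the treated tumours reach about 200–350 mm³. On a log plot, their slope should settle at about half the control slope. The endpoint ratio depends on how fast the controls grow, so halving proliferation needn't give half the final volume.

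I did pause over the drinking water, because 2 mg/L is a thousandth of the commonly used 2 mg/mL. A mouse drinking about 4 mL a day would get only around 0.3 mg/kg from it. That would matter if water were the only route, but 20 mg/kg injected daily should be enough to induce the hairpin by itself. It may be a units slip in the protocol, but it doesn't alter the prediction, and your harvest blot will show whether knockdown held.

Randomising established tumours means that engraftment differences won't drive the comparison, and averaging the flanks correctly makes the mouse your unit. With eight per group and typical variability, a two- to threefold difference should be detectable. Since the cells keep dividing and aren't being killed, look for a growth delay without regression, probably becoming clear during the second week and widest at your last measurement.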